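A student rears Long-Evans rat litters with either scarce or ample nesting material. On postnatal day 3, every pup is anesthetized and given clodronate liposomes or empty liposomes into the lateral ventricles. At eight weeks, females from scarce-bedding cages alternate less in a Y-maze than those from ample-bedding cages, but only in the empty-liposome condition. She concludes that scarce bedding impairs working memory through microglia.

Question 1: Why is her conclusion premature?

Answer: Empty liposomes can alter neonatal microglia. Clodronate may have prevented harm that requires both poor bedding and the liposomes or injection, although this remains a hypothesis.

Question 2: How can she find out?

Answer: She should repeat the experiment, adding saline and uninjected pups to both bedding conditions. Within each sex, she should compare scarce-minus-ample differences across treatments, using interaction contrasts with confidence intervals.

Question 3: Which outcome would support her claim?

Answer: Uninjected, saline and empty-liposome females would show similar deficits, and clodronate females a smaller one.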